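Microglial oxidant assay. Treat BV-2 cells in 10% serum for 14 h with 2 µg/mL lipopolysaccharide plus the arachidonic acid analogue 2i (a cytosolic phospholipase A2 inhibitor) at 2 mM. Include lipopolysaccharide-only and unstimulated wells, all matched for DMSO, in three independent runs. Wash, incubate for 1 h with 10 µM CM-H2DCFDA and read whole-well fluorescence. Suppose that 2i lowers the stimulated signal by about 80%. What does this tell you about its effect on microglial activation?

Start with what your plate reader measures. CM-H2DCFDA has to enter cells, be cleaved by esterases, remain inside and become oxidised. Whole-well fluorescence therefore depends on the number of attached, intact cells as well as on oxidant production in each. Dead cells wash away or fail to retain the dye.

That makes the concentration my main concern. At around 10 µM, toxicity might be a minor issue, but you have specified 2 mM, which is two hundred times higher. An arachidonic acid analogue is likely to be lipophilic, and at that level it can disrupt membranes, damage mitochondria or precipitate. Serum will bind some, but 10% serum supplies only roughly 30–60 µM albumin. Even with several binding sites per molecule, most of the compound would exceed that capacity. Extensive cell loss over 14 hours is likely, and matching DMSO does not control for it.

Now imagine that 2i has no effect on activation at all. If it leaves only about a fifth of the cells able to hold dye, you would still see your 80% reduction. A signal below that of unstimulated wells would be a further warning. Direct scavenging or quenching could also lower fluorescence, although washing before loading makes these less likely explanations than cell loss.

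Your result therefore does not show that 2i suppresses microglial activation, and the likeliest reading is cytotoxicity. Check whether 2 mM was meant to be 2 µM or was the stock concentration. Then repeat over roughly 0.1–20 µM, including inhibitor-only wells, with viable cell counts at 14 hours and fluorescence measured per live cell. A reduction at nontoxic concentrations, supported by lower nitrite or TNF release, would be evidence of reduced activation.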